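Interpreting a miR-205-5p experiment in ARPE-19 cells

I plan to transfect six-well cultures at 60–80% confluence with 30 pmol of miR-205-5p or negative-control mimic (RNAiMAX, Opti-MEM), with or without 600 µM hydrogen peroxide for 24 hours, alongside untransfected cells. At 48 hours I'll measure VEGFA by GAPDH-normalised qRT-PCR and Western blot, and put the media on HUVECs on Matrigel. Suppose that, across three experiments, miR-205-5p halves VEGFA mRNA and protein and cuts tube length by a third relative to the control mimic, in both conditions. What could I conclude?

RNAiMAX carries both mimics into cells in the same lipid complexes, so comparing them at equal doses isolates the effect of the RNA sequence. Lipid toxicity could lower secretion by killing cells, but it would have to be much worse with miR-205-5p to explain this difference. Both groups share the reagent and peroxide exposure, 30 pmol per well is a routine dose, and simply having fewer cells would not halve VEGFA relative to GAPDH. Your untransfected wells will show any shared effect of delivery.

You could therefore conclude that raising miR-205-5p reduces VEGFA mRNA and protein by about half in ARPE-19 cells and makes their medium less able to support endothelial tube formation, cutting tube length by about a third. The effect holds both at baseline and under oxidative stress. Report each as a ratio to its matched control mimic, with the variation across the three experiments.

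Reduced VEGFA secretion is the likely link between the two findings, although direct binding to the transcript and VEGFA's share of the tube effect are separate mechanistic questions.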